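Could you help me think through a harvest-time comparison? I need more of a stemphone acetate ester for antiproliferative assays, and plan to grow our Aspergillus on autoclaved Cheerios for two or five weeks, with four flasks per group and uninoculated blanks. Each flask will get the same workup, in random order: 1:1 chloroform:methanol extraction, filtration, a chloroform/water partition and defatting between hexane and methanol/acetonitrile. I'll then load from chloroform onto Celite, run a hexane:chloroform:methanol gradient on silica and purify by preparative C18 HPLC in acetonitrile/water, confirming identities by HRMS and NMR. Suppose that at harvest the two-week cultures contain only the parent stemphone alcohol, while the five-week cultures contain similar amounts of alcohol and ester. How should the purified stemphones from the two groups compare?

The comparison depends on whether the workup can create or destroy the ester. Converting half of, say, 10 mg of stemphone would take roughly 10 micromoles of an acetyl donor, so the question is whether anything reactive enough is present.

Chloroform, methanol, hexane and water cannot supply an acetyl group, and there is no ethyl acetate or acetic anhydride. Acetonitrile is in enormous excess, but turning it into an acetate ester requires strong acid or similarly forcing conditions. Hours in neutral solvent at room temperature should give negligible conversion. Any fungal acetic acid would mostly enter the aqueous layer, and the remainder would be overwhelmed by methanol, at roughly 12 M in the extractant against millimolar stemphone at most. Fungal acetyltransferases should be inactivated quickly by chloroform and methanol.

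The reverse risk is loss of acetate by methanolysis or hydrolysis. Removing a substantial share within a day or two would normally require base, strong acid or heat. Silica and neutral acetonitrile/water are mild by comparison. The ester is somewhat less polar than the alcohol, but both are well oxygenated and should favour the polar layer during defatting, so recovery differences should be modest.

The purified products should therefore mirror the cultures. The two-week flasks should yield the parent alcohol with essentially no ester, and the five-week flasks should yield both in broadly similar amounts, with the ester eluting later on C18. The blanks should yield neither. Five weeks is the appropriate harvest for obtaining the acetate.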